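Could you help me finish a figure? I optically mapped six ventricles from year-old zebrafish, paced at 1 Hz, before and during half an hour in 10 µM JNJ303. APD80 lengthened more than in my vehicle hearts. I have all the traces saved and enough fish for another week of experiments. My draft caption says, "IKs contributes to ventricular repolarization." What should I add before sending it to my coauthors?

Hold that caption. JNJ303 is potent on the human channel, but its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM, so your prolongation is probably off-target.

Start with the saved traces. Average about ten beats per time point, calculate APD80 − APD25 for each heart, and compare its change with vehicle. IKs block should stretch this late interval and lower APD25/APD80. JNJ303 typically lengthens APD25 and leaves the late interval about the same, although six hearts could hide a small change.

Spend your week on repolarization reserve. Give 10 µM E4031 for 30 minutes to block IKr, confirm a steady baseline, then add JNJ303 with E4031 still present. An IKs effect should grow, and JNJ303's is unlikely to. Run 100 µM chromanol 293B in parallel, since it does block the fish channel.

Name IKs only if both checks agree with potency on zebrafish Kv7.1, with and without KCNE1. For now, write, "JNJ303 prolonged APD80, but this effect cannot be assigned to IKs."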